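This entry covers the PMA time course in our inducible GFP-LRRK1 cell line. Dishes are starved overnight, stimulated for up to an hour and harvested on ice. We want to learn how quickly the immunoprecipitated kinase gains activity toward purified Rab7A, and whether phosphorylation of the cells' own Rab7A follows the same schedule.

1. Harvest kinase-assay dishes in 0.3% CHAPS or 1% digitonin. These keep activity closer to recombinant levels, whereas 1% Triton X-100 yields just as much LRRK1 with weak activity.
2. Use Triton-free washes, so that the enzyme is never exposed.
3. Harvest all blot-only dishes in Triton. The milder detergents release roughly half as much Rab7A, so mixing buffers would distort the curve.
4. Before your first run, test matched dishes in each detergent against recombinant LRRK1, using (phospho-Rab7A / total Rab7A) / LRRK1 signal. Supporting data are sparse, and your loss may differ.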